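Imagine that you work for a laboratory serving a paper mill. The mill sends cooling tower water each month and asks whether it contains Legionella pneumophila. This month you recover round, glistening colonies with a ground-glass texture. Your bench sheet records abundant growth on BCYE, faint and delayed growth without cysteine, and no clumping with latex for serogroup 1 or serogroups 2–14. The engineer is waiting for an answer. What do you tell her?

You tell her that you have presumptive L. pneumophila and that identification is under way. Many of you wanted to say no, because two tests agreed. But agreement helps little when one organism can defeat both. There are environmental L. pneumophila that grow poorly, yet visibly, without cysteine and that neither latex reagent recognizes.

You might suspect that nutrients came across on the loop, and streak again. These organisms can grow on the second plate as well, so you would lose days and still lack a name.

Ask about the species directly. Run qPCR for the L. pneumophila mip gene, or put a colony through MALDI-MS twice and require a species match above 2.00 at least once. Either identification is sufficient, although you should seek both when the count exceeds an action level. An unidentified spectrum is inconclusive, and if neither test is available, the result stays presumptive.

Our knowledge here comes from groundwater and may reflect just one strain. You learn whether it occurs in this tower by identifying the isolate.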